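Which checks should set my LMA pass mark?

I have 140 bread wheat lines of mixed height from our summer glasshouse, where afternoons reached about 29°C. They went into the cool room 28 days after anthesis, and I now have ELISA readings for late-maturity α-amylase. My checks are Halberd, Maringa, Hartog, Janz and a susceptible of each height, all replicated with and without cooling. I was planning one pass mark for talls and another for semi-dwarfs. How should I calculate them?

The usual choice is to judge talls against Halberd and Maringa, but their 7B (LMA-1) resistance may not hold after a summer shock. If they express LMA, your pass mark climbs, and splitting by height hands all that leniency to the tall entries.

Use Hartog and Janz for everything, since they normally stay low when shocked. First confirm, as you should every time, that their cooled replicates resemble their uncooled ones and that both cooled susceptibles stand well above them. If not, rerun. Otherwise, log the cooled Hartog and Janz readings and add three standard deviations to their mean. Validate that convention locally, and give borderline talls another test because it may be strict for them. Halberd and Maringa now just show your baseline and the severity of induction.

Don't count on the heat having made this a gentle screen. By itself it suppresses LMA in semi-dwarfs, but before a shock it can boost expression and shuffle rankings. Regrow summer-only failures unshocked at 22–23°C days and 15°C nights.

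Not every lab sees this, so compare your own two Halberd sets.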